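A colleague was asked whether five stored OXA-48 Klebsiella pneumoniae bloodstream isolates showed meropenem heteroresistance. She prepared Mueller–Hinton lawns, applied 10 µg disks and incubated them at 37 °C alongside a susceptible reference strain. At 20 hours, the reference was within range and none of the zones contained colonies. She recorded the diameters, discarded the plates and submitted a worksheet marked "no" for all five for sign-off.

Review: The diameters can stand, but each "no" must become "undetermined". In these producers, a surviving subpopulation may need about twice that incubation to become visible, and the plates were discarded before it had the chance.

Please repeat the work, adding a disk with 10 µg meropenem and 5 µg avibactam. Count and photograph at 18–20 hours, continue incubating the same plates, and inspect them again at 40 hours. Discrete colonies of the same species on either occasion make a positive. A screen-negative requires an empty zone at the later inspection. State the time beside each call.

Deterioration of the antibiotic is no reason to stop early, provided the reference strain stays in equally long. Accept the run only if its zone remains clear. If colonies arise around meropenem while the combination zone stays empty, an avibactam-sensitive enzyme is probably involved.

How often overnight readings miss positives is unknown, and late growth might partly reflect local drug destruction. Promptly compare colony and parent minimum inhibitory concentrations, and confirm with population analysis profiling.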